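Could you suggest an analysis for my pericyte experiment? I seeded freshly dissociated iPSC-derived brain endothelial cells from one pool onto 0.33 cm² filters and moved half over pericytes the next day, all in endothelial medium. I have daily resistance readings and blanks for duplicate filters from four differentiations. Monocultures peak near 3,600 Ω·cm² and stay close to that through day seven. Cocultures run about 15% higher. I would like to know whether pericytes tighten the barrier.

A straightforward paired comparison will do. The thing I look for first is a control weakened at replating. Without 10 µM Y-27632 for the first day, these cells can lose about half their resistance and fade within days, and pericytes then appear beneficial simply by repairing the loss. Your monocultures hold near 3,600 for a week, so that deficit is absent and you have no reason to repeat the plating.

1. Subtract the blank from each raw reading and multiply by 0.33 cm².
2. Average the duplicate filters, since the differentiation is your independent unit.
3. Calculate the coculture peak minus the monoculture peak for each differentiation. Report the mean difference with its 95% confidence interval and a paired t test, using n = 4.
4. Show the absolute peaks, and plot each time course relative to its own differentiation's monoculture peak.

If the gain is consistent and the interval excludes zero, conclude that pericytes modestly increase paracellular tightness in this line. Any claim about transcytosis would need its own assay.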